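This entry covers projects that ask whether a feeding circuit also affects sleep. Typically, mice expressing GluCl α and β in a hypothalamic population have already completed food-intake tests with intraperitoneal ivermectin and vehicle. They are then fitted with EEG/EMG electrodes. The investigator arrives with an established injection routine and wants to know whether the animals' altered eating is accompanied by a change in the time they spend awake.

Do not carry the feeding dose over untested. Ivermectin at 10 mg/kg can lengthen waking and shorten NREM and REM sleep on its own. Compared only with vehicle, it can make a feeding circuit seem to promote sleep.

1. Add a cohort with matching surgery and the β subunit alone. These animals have no working channel, so their response measures the drug's contribution.
2. Record that cohort for 24 hours untreated and for 48 hours or more after each dose under consideration. Try 5 mg/kg first, as it can be effective without measurably changing control sleep. Rule out any dose that alters a sleep state. Check that the confidence intervals exclude effects of the size you care about, because a noisy recording can conceal a real disturbance.
3. Demonstrate inhibition in α+β mice on the second day, by electrophysiology or c-Fos with a cell-type marker. A dose can spare controls simply by being too weak, and 2.5 mg/kg may fail to affect sleep even when both subunits are present.
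4. Inject both cohorts with vehicle and later with ivermectin at the same circadian hour, following each injection for four days. Keep days and lighting phases separate, because pooling can dilute a delayed, dark-phase response.
5. Compute each mouse's ivermectin value minus its vehicle value, then subtract the β-only mean from the α+β mean. Test the group × treatment interaction, which asks whether the channel adds anything to the drug's action.
6. Run drug-only controls again under fasting or sleep deprivation, since a challenge may uncover effects absent at rest.

These doses have limited support, obtained with propylene glycol, and supply no correction factor. Revalidate whenever the strain, route, vehicle, channel variant or cell type changes. Describe any existing uncontrolled sleep loss at 10 mg/kg as matching ivermectin's own effect, and withhold judgment on the circuit until the repeat is complete.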